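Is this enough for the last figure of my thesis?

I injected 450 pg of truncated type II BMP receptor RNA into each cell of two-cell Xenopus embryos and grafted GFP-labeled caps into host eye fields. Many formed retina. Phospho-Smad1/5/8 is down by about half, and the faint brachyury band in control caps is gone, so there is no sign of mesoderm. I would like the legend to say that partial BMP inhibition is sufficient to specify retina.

Not yet, because losing brachyury hints that you also inhibited Activin/Nodal. This receptor can remove most phospho-Smad2 while leaving about half the BMP signal, and caps make retina more readily with both pathways down.

Repeat at 0, 30, 60, 125, 250 and 450 pg, with 100 µM SB431542 as a Smad2 inhibition control. Blot 20–75 µg of stage 15 protein, prepared with phosphatase inhibitors, for both phospho-Smads, their totals and a loading control. Express each phospho/loading ratio relative to uninjected siblings, ideally across three clutches, and make sure totals hold steady.

Your upper limit is the last dose at which phospho-Smad2 remains within the control spread. Graft at that dose and at zero, each with and without SB431542. If every effective dose lowers phospho-Smad2, write "dual inhibition" or try 10–20 µM dorsomorphin with the same blots. Not every lab sees the same behavior, so test it before rewriting.

Keep the claim to frog caps. Ongoing dual blockade can repress eye-field genes in adherent human embryonic stem cells, so other systems need their own comparison with and without Activin/Nodal inhibition.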